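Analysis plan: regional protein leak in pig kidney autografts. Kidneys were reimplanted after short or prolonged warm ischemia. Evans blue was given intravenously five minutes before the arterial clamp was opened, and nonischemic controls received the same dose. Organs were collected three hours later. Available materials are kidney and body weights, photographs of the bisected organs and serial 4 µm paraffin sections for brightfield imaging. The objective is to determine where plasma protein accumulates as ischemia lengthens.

The primary outcome will be the percentage of tubules positive by albumin immunohistochemistry. Blue tubules will not be counted, because leaked Evans blue can be invisible in thin sections even when the organ is dark blue. Such a count could make badly leaking grafts resemble controls.

1. Gross leak will be graded from the photographs, distinguishing blue parenchyma from blue vessels in pale cortex. Relative weight will be calculated as 100 × kidney weight / body weight.
2. Sections will undergo antigen retrieval and peroxidase quenching. An antibody validated for pig albumin will be applied overnight at 4 °C, starting at 1:1000 in 10% goat serum. Peroxidase-conjugated secondary will follow at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one minute.
3. Retrieval and dilution will be adjusted until nonischemic tissue shows only light staining in vessels and small droplets. Injured tissue will supply no-primary and DAB-only controls, since trapped red cells and heme casts can develop color without antibody.
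4. A blinded reader will count tubules with brown lumens or diffuse cytoplasmic staining, disregarding vessel contents and reabsorption droplets. Each pig will contribute 100 × positive tubules / tubules examined for cortex, corticomedullary boundary and medulla. Groups will be compared within each zone.
5. Blood entry will be mapped on adjacent unstained sections. Blue red cells will be read as arriving during reperfusion, and unstained cells as already present. Distended vessels packed with blue cells will suggest trapping. Unstained glomeruli will suggest failed reflow, with no inference about their barrier.
6. Albumin scores will be checked against gross color and weight.

The evidence for unseen dye is qualitative and confined to rat arterial clamping, so paired slides from the darkest grafts will be examined first. Congestion may differ after transplantation. Albumin staining will not establish when protein escaped or which capillaries it crossed.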